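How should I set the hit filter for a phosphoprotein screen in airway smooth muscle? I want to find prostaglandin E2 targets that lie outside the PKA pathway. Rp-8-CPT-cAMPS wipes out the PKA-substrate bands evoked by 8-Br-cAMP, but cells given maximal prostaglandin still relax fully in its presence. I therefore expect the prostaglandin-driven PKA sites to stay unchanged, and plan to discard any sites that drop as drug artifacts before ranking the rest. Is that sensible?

**Best answer:** That filter would mislabel real PKA targets as artifacts. Expect the antagonist to partly reduce prostaglandin-evoked phosphorylation. Relaxation may need just one small, saturated PKA pool, whereas your screen samples many pools.

For each site, calculate inhibition as 1 − (rise over basal with antagonist)/(rise over basal without it). Treat partial losses as candidate PKA dependence, and confirm with expressed PKI, the PKA inhibitor peptide, against an inactive control. Resistant sites aren't automatically PKA-independent either, since they may have reserve of their own. Evidence across cell types is thin, so run a pilot blot before fixing cutoffs.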